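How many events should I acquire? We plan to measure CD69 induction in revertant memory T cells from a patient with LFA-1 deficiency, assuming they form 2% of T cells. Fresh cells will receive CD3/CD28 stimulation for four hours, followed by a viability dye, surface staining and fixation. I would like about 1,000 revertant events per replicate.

Dead cells masquerading as rare positives are the common worry, but your viability dye handles those.

Using a starting frequency to predict a frequency after stimulation can go wrong when subsets multiply unequally. In this disease, revertant memory cells can remain undivided while deficient cells expand, leaving established lines with almost no positives.

Such dilution needs the other cells to divide, however, and resting T cells take more than a day to complete their first division. At four hours nothing has outgrown anything.

The ordinary calculation therefore holds. Divide 1,000 by 0.02, and acquire about 50,000 live T cells per replicate.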